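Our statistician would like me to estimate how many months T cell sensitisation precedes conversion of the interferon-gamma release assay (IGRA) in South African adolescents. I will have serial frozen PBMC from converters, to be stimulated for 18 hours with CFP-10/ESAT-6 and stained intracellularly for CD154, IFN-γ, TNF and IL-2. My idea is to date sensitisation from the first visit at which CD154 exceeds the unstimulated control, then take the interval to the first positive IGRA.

The detail that matters is that any lead time would come from CD154 at IGRA-negative visits. In this population and assay, more than half show a net CD154 signal at that stage, with no significant increase when they convert. It might be background, or it might be specific cells that make little cytokine. I could end up reporting months of early sensitisation from a signal whose meaning is unproven.

The three cytokines are scarce before conversion and each climbs significantly, so I'll date onset from them. For every visit, I'll count CD4 cells positive for at least one and compare peptide and control counts in the MIMOSA mixture model. Onset is the first visit with both a false discovery rate no higher than 0.01 and a frequency at least threefold the control. Roughly a third of recent converters will be missed, so anyone who never passes stays undated.

CD154 behaves differently from lab to lab, and I'll see whether it tells local IGRA-positive and IGRA-negative donors apart. Meanwhile, the statistician gets cytokine-based intervals, with CD154-only visits tabulated separately.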